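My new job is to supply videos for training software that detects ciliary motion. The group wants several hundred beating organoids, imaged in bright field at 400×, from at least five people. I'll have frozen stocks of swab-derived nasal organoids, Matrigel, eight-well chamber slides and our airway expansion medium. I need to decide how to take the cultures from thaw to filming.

The easy course is to borrow a recipe from a related tissue. But recipes leave out whatever their original material did unaided, such as forming a cavity. Without that space, anything meant to wave about on the inner surface probably can't develop properly.

For me the source would be lung organoids, which hollow out as they expand. My nasal ones may mostly remain solid balls, with their cilia-bearing side shut in. I could complete the whole differentiation and find only a few faint patches of movement. Picking those out would give a small, unrepresentative training set and conceal that the culture had failed.

I'll therefore open lumens before differentiating. Once the stocks have recovered, I'll passage them and allow ten days' growth. Day 0 is a change to Advanced DMEM/F-12 with HEPES, GlutaMAX and penicillin/streptomycin, each at 1%, and no growth factors or inhibitors. I'll replace it on day 2. On day 4 I want to see a higher share of hollow organoids, with larger lumens, before moving to complete PneumaCult-ALI plus 10 µM DAPT on alternate days. Filming can start once beating appears, around days 10–14.

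Support for this is thin, and other labs' results go both ways. On the first slide I'll switch half the wells directly, and compare the beating fraction across all organoids before scaling up.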